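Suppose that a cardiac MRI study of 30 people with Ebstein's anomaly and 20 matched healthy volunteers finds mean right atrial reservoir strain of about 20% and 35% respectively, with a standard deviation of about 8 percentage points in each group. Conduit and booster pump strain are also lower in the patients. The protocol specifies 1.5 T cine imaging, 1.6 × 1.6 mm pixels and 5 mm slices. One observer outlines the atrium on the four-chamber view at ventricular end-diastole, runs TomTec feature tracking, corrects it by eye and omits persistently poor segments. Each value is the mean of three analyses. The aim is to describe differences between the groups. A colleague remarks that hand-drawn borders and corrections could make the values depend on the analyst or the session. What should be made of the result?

Let's follow the atrium through the scan. It fills during ventricular systole, empties passively, then contracts. Lying flat and holding a breath alter its venous return somewhat, but both groups go through this, and the malformed valve and chronic loading remain throughout. We are imaging it in the state we want to describe. Once the cine is stored, only our outline can change.

Could that outline explain the result? The wall is about a pixel or two thick, so tracking can slip and corrections involve judgment. As a rough estimate, reanalysis might move one person's reservoir strain by three to five points. Averaging three analyses reduces the random part, and what remains is already included in the standard deviation of 8. The standard error of the difference is 8 × √(1/30 + 1/20), or about 2.3 points, against a gap of 15.

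We therefore need a systematic error to threaten the finding. An analyst who always traces generously shifts both groups in the same direction. A group-specific error is possible, because Ebstein's anatomy is recognizable and patients may lose more segments. However, it would have to approach 15 points, three quarters of the patients' mean, to erase the gap. A few points is much more plausible.

We can conclude that right atrial reservoir strain is substantially lower in the patients, by about 15 points with a 95% confidence interval of roughly 10 to 20. The lower conduit and booster values fit that picture. Another analyst or software package might give somewhat different absolute values, but the group difference should stand.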